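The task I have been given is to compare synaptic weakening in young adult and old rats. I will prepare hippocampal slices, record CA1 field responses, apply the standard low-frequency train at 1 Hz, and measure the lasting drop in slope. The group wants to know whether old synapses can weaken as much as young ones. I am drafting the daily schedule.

I need to schedule from the moment of dissection. The customary hour or two of rest can give steady responses well before long-term depression is fully available. Old tissue gets there later, so simply matching rests could show an age deficit that further waiting would erase.

I will start each train 5–7 hours after dissection, with both ages spread equally across that period. The evidence for those hours is narrow, so my pilot will chart depression against time for each age. I will compare capacity only where both lines have flattened.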